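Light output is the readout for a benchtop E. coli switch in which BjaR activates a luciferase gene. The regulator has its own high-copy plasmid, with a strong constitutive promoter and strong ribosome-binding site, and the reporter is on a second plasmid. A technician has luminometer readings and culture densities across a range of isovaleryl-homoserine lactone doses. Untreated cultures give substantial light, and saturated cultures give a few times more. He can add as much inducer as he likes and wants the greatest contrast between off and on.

The usual approach is to keep the activator abundant and adjust reporter translation or detector gain. This scales off and on together, so their ratio hardly changes.

To see what does change it, write light per cell as G × P, where G collects reporter synthesis and detection, and P is promoter occupancy. Suppose there are A activator molecules, a small fraction q is active without ligand, and K active molecules give half occupancy. Then baseline is b = GqA/(K + qA), and the plateau is a = GA/(K + A). Dividing gives

a/b = (K + qA)/[q(K + A)].

G cancels. The ratio approaches one when A is enormous and climbs toward 1/q as A falls. Strong expression can overshoot so far that a hundredfold cut still leaves enough activator. It can even raise induced output, perhaps by freeing resources. The first cost is a higher half-maximal dose, EC50, which he can afford.

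He should proceed as follows.

1. He should measure a bjaR knockout. If untreated light disappears, the activator is responsible. Otherwise, the reporter promoter or readthrough needs attention.
2. He should start with BBa_B0033 ahead of bjaR, nominally 1% of BBa_B0034, alongside the original and a weaker design with an inefficient start codon. Luciferase translation should stay strong and constant.
3. He should fit background-corrected light per optical density to S = b + (a − b)c^h/(EC50^h + c^h), with dose c and Hill coefficient h, and compare a and b separately.
4. He should pick the highest S(c)/b while keeping c ≥ EC50 × 19^(1/h), the dose for 95% response. Weakening should stop when that margin or the improvement ends.
5. He should confirm that baseline exceeds readings from reporter-free cells, since tiny denominators inflate ratios.

The model is simplified and the resource explanation is untested, so his own curves must establish the gain.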